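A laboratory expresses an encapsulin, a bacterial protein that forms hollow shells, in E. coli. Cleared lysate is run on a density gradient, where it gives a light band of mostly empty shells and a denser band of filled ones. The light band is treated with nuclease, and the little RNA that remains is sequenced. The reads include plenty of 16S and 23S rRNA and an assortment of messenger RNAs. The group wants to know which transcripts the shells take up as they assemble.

A transcript can reach this library inside a shell, or within cellular material that bands at the same position and escapes digestion. Call these amounts C and B. The band contains C + B, so reading it as cargo assumes that B is negligible. With nearly empty shells, B can dominate.

Cells without shells supply B alone. Provided expression leaves the background similar, the ratio of amounts is (C + B)/B, which exceeds one when there is cargo. The procedure follows from this.

1. Process equal numbers of expressing and empty-vector cells in parallel, ideally three times independently.
2. Because B varies with density, align the tubes and collect the control at each band's position, even where it looks clear. This matters most, and neither buffer nor total RNA can replace it.
3. Dialyze, digest, extract and sequence everything identically, recording yields.
4. Estimate enrichment as shell counts per million (CPM) divided by control CPM. In edgeR, start by requiring CPM above 1 in at least two samples, Benjamini–Hochberg adjusted p below 0.01, at least eightfold enrichment and mean shell log2 CPM above 0.5. Tighten these if comparisons between controls give hits.
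5. Since CPM measures proportions, check amounts of candidates and rRNA by RT-qPCR on equal fraction volumes.
6. Sequence total RNA from both cultures to see whether abundance or induction explains apparent selectivity.
7. Inspect both fractions by electron microscopy for cellular complexes, scoring at least 100 shells per preparation as full, empty or indeterminate. Reband the shells. A sharp fall in RNA per unit of shell protein suggests carryover.
8. Test whether opening the shells makes candidates sensitive to nuclease, treating the control likewise.

Report unenriched transcripts as indistinguishable from background, which leaves nonselective capture possible. Evidence for this background comes from a different system, so your own controls must establish its size in bacteria.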